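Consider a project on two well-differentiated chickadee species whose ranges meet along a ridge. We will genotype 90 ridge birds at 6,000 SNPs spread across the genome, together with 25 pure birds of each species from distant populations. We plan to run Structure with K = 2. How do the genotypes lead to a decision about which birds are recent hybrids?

Each bird inherits two allele copies per locus. Let q be the fraction of its ancestry from species A, and let an allele have frequencies a and b in species A and B, anchored by the references. A given copy is that allele with probability

p = qa + (1 − q)b.

Under the admixture model, carrying two, one or zero copies has probability p², 2p(1 − p) or (1 − p)². Multiplying these terms across approximately independent loci gives the likelihood for q.

Each informative locus thus adds evidence. With only a handful of microsatellites, pure individuals can be mistaken for hybrids. Here the evidence comes from thousands of SNPs, with both pure species represented, and such data separate pure individuals from recent hybrids. The planned analysis is sufficient.

Offspring average their parents' ancestry, so q lies near 1 or 0 for pure birds, near 0.5 for F1s and F2s, and near 0.75 or 0.25 for first backcrosses.

Run Structure on ridge and reference birds together, read each q with its interval, and report the birds with such intermediate ancestry as recent hybrids.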